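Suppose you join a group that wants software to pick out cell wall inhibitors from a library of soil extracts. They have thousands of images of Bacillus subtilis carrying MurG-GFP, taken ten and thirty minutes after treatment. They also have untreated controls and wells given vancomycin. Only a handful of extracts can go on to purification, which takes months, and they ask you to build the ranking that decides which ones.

Most of us would start by training on vancomycin versus untreated cells and ranking by bright spots. That ranking could send you off to purify ionophores. Valinomycin also produces large MurG foci, apparently because losing the potential gathers the fluid domains that carry MurG, while the protein stays attached.

So give your software something better to measure. Mask the large foci in each phase-dark cell, then count the small membrane foci and measure cytosolic brightness separately. Add reference wells with nisin and with valinomycin in high potassium, along with matched medium controls. Persisting small foci resemble valinomycin, their disappearance resembles vancomycin, and displacement into the cytosol resembles nisin. Rank the last two patterns higher. Keep the time points apart, because small foci dwindle during longer valinomycin treatment.

One drug per class is thin support, so check that your own references separate. Before purifying anything, test depolarization with both DiSC3(5) and GFP-MinD. Then overlay GFP-MreB frames taken 30 seconds apart. If the unclustered, membrane-bound signal overlaps completely, you have evidence that wall synthesis has stopped.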